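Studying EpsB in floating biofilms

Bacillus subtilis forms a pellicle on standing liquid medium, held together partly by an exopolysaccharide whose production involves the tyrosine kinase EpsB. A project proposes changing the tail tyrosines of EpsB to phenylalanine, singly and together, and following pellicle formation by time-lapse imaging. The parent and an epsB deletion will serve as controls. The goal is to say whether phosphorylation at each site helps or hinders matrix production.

No strain in this design disables catalysis while keeping both the protein and its tyrosines. The deletion removes every function of EpsB, and each substitution changes a side chain as well as preventing its phosphorylation.

The omission matters for VpsO, a related kinase. In at least one Vibrio cholerae strain, certain tail substitutions lower polysaccharide output, and deletion nearly eliminates it, yet a catalytically dead kinase raises it. Reading the substitutions as unphosphorylated protein gets the overall direction backwards. This has not been established for EpsB, so the following check comes first.

1. Add a Walker A lysine-to-alanine EpsB mutant with an intact tail, expressed from the native locus in the same background.
2. Grow at least three independent cultures of this strain, the parent and each phenylalanine mutant.
3. Measure polysaccharide directly and normalise it to cell amount. Pellicle appearance also depends on matrix proteins and growth, and may conceal a change in output.
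4. Blot for EpsB in the same cultures.
5. Compare each substitution with the dead kinase. If both shift output in the same direction, and loss of EpsB protein cannot explain the shift, use that substitution provisionally as an unphosphorylated mimic. Otherwise, do not rely on it.

Where a substitution fails, take the direction from the parent, the dead kinase, a phosphatase mutant and their combination. First verify that the chosen phosphatase acts on EpsB, then delete or inactivate it. Measure polysaccharide, EpsB and phosphotyrosine in all four strains. Confirm loss of EpsB phosphorylation in the double mutant, since an active phosphatase may leave even the parent without a visible signal. This set addresses the overall effect and cannot assign it to particular tyrosines.

The project should therefore add the dead kinase before imaging begins, and offer provisional site interpretations only for substitutions that pass the check.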